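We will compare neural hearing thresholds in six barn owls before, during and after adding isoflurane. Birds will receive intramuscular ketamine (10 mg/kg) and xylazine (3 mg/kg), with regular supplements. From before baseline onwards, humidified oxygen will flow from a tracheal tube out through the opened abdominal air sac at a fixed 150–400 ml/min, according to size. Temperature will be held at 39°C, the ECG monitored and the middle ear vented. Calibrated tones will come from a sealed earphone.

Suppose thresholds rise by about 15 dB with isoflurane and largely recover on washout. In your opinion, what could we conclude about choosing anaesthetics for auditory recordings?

If blaming isoflurane proved wrong despite a normal temperature, ECG and sound calibration, the cause would have to be something unmonitored that arrived and left with the gas.

One candidate is blood gas disturbance, since one-way ventilation can wash out carbon dioxide and alter pH. However, the air sac is open and the flow fixed before baseline. Any resulting offset would be present in all three phases, and progressive deterioration would not reverse on washout. Imposed flow also largely prevents isoflurane's respiratory depression from affecting gas exchange, while venting prevents middle ear pressure from building up. Ventilation is therefore an unlikely source of a reversible 15 dB shift, which is more than fivefold in sound pressure.

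Another candidate is the combined anaesthetic load. Injected supplements would have to coincide consistently with isoflurane exposure to mimic the result, which is unlikely with regular dosing. Isoflurane could, however, act partly by deepening anaesthesia or lowering blood pressure, which the ECG does not measure. That would change the explanation of the loss, but it would remain a consequence of adding the drug.

The reasonable conclusion is that adding isoflurane reversibly reduces auditory sensitivity in these owls, by enough to matter. Ketamine and xylazine alone are preferable when sensitive thresholds are needed, and thresholds obtained with isoflurane should not be treated as equivalent. The experiment does not show that the injectable regimen preserves awake sensitivity, or that isoflurane alone would cost exactly 15 dB.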